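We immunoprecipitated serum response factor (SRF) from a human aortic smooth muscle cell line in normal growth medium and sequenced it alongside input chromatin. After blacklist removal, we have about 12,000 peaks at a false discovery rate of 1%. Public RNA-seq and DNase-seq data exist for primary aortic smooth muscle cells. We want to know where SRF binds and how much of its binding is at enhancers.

The natural first move is to count every significant peak. But peaks arise from both binding and immunoprecipitation artifacts, and the FDR addresses only chance excesses over input. SRF binds mainly open DNA, whereas artifacts can also arise in the much larger, mostly distal, closed genome. It follows that closed peaks are disproportionately false and masquerade as enhancers. They can make up a quarter of a list or more, and most fail qPCR. Therefore, count only peaks directly overlapping DNase-sensitive regions. Related cells share much of their open chromatin, so the primary cell map will serve.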